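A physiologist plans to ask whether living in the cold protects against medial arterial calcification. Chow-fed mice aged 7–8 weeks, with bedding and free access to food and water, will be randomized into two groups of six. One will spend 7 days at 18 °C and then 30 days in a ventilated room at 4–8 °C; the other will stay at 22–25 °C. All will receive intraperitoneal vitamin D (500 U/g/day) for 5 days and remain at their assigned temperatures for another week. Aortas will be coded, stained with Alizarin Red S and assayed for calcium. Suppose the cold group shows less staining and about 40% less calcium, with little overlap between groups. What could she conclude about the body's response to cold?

Let's start with what these mice go through. We give them a week at 18 °C, then a month in which they can recruit brown fat and settle into higher heat production before any vitamin D arrives. Could that month leave us with frostbitten or organ-damaged animals? To explain our result, injury would have to affect most of the cold group and also suppress mineral deposition. Healthy young mice with bedding, food and gradual acclimation generally cope with 4–8 °C, and above freezing their tissues cannot freeze. Some cold injury to ears or tails is possible, but it offers no obvious route to 40% less aortic calcium, while kidney damage would tend to worsen calcification. Sickness is therefore an unlikely explanation, although we should watch weight and condition closely during dosing, when both groups may eat less.

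Next we can ask whether the groups face a comparable challenge. Dosing is by injection and scaled to weight, so appetite does not change the vitamin D dose. Cold mice eat considerably more, taking in extra calcium and phosphate, which should if anything work against protection. Cold might also change vitamin D handling or mineral excretion, but that would be one way the body's response reduces calcification. Serum calcium, phosphate and creatinine would help us locate the effect.

With randomized groups, coded samples, and a stain and chemical assay that agree, we can take the result at face value. She could conclude that sustained cold exposure, begun before the challenge, elicits a response that reduces vitamin D-induced aortic calcification in these mice, by about 40% relative to housing at 22–25 °C. Whether that response acts through brown fat, systemic mineral handling or the vessel wall is the next question.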